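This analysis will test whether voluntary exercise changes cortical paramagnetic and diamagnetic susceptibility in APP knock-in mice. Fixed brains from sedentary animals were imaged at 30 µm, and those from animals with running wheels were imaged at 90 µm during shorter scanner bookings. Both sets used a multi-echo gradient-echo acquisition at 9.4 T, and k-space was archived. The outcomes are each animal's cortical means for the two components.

Groups will be compared only at 90 µm. Coarser voxels raise the mean paramagnetic component from DECOMPOSE-QSM while reducing diamagnetic magnitude, so unmatched scans could suggest that exercise adds iron and clears amyloid.

We will crop denoised sedentary k-space to 45, 60 and 90 µm at constant field of view, then repeat unwrapping, background removal, per-echo inversion and decomposition with physically identical kernels. Resampling completed maps would miss reconstruction bias. Because no general correction is established, both cortical means will be plotted against voxel size to measure the shift.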